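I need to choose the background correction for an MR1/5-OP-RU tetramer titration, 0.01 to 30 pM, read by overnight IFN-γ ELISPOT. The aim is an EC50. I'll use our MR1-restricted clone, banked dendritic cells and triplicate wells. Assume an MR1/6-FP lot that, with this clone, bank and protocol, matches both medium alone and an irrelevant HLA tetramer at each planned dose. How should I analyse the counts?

The natural choice is to deduct matched 6-FP wells, which means trusting an analogue to do nothing. An analogue that excites the cells would take real signal away with it. And 6-FP tetramer can do so: its silence when plate-bound doesn't prevent an upturn at high concentrations with dendritic cells. That would drag down my plateau and distort the EC50.

This requires the control to exceed untreated background somewhere in my range, with my presenting cells. Here it equals two independent baselines at every dose, in exactly that culture. There is no extra activity to subtract.

Ordinary matched subtraction will do. I'll average the triplicates, deduct 6-FP at each dose, fit a four-parameter logistic curve and report the EC50 with its confidence interval.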